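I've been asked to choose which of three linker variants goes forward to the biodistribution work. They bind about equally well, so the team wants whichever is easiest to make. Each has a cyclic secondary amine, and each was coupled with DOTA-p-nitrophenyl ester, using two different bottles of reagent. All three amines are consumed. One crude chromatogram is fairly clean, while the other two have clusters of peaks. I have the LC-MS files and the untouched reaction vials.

Ranking by crude product area could pick a linker for the wrong reason. An ugly trace here may consist largely of good conjugate whose chelator holds one, two or three extra p-nitrophenyl groups, which warming removes. Their origin is unknown and their amount may depend on the reagent batch, so I could end up ranking bottles. I need to convert them before I compare anything.

1. For each variant, I'll add 386.18 to the amine mass and then add 121.02 once, twice and three times. I'll search for all four species, including doubly charged ions at intervals of 60.5. The heavier ones should come off C18 later.
2. Any vial without adducts can go straight to purification. For the rest, I'll check on a few microlitres that the linker withstands hot, basic conditions. One that doesn't cannot be rescued like this, which would be a real mark against it.
3. I'll give the remaining vials 3 hours of stirring at 70 °C. They must not be dried down or quenched with acid first, as cleavage should be slower without the base.
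4. I'll reinject cooled samples and look for signal moving from the adducts into the product. I won't judge by p-nitrophenol, which also comes from excess ester. Stragglers get more time, with a check each hour, unless degradation sets in.
5. After cooling and solvent removal, each goes through C18 HPLC in water/acetonitrile containing 0.1% TFA, with 317 nm marking the p-nitrophenol. I'll lyophilise the fractions that reach 95% purity and are clear of adducts and metal complexes.

Then I'll rank on isolated molar yield. Just summing the crude peaks would be a rough preview at best, because each nitrophenyl group adds absorbance. I can't say in advance how much each vial will recover, so my recommendation waits for the weights.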